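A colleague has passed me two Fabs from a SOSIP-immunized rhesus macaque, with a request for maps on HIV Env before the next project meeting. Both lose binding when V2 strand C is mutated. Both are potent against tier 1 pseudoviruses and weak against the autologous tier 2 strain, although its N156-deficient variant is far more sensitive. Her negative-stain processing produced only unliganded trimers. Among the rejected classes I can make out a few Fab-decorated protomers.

The N156 result is the most useful thing in this folder. That glycan steadies the apex, and these antibodies do better without it. They probably want occluded-open Env, where the protomers have swung outward and V1V2 still caps V3. Opening is different from falling apart, and decorated protomers do not prove that the Fabs broke anything. More images of the same closed antigen would probably just give me more empty trimers.

I will rescue the rejected classes, reconstruct them and dock the result onto closed and occluded-open models. If the Fabs collide with a neighbor only in the closed model, I need a more open antigen.

That means N156Q in a trimer that remains stabilized elsewhere. N160 stays, because losing it can weaken such antibodies. CH505 N156Q with a chimeric gp41, E64K and A316W can be purified by PGT145 affinity and size exclusion, so it is a sensible candidate if my Fabs recognize that strain. I will still measure PGT145 binding first, since some N156 mutants lose most of it and yield more non-native particles. My fallback is 2G12 and size exclusion, provided 2G12 binds. No Fab goes in until EM shows whole trimers.

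For each complex, I will leave 36 µg of Fab with 10 µg of trimer in 100 µL overnight at 22°C. After dilution come five minutes in 0.08% glutaraldehyde, a Tris quench, concentration and staining. Each map gets compared with both models, and its epitope and approach angle should match the protomer reconstruction.

I also need grids of the matched parent plus Fab, to isolate the glycan's effect, and of the mutant alone, to look for spontaneous opening. Bound maps cannot tell me whether opening was captured or induced. The evidence is limited and strain may matter, so a blank result means trying another background with the same purification checks.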